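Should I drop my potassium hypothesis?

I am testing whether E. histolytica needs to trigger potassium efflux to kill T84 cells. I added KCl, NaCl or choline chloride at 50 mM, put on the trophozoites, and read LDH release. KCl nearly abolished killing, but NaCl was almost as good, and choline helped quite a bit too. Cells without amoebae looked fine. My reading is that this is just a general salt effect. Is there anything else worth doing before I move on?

Calling this nonspecific would mistake similar maximum effects for similar potency. Both of your controls can inhibit amoebic killing, and 50 mM may be so near saturation that a severalfold advantage for potassium disappears. What matters most is extending all the salts to lower doses.

1. Make twofold series of your three salts covering about 1.5 to 50 mM added, plus wells with no addition. Note the potassium already in the medium, typically around 5 mM.

2. Run K2SO4 at half the molarity of each KCl dose. This tests the same potassium with another anion.

3. Put the salts in immediately ahead of the trophozoites and read at roughly one hour. For each salt and dose, subtract release without amoebae. Drop any dose that damages cells by itself, and define no-addition killing as 100%.

4. Fit each series to killing = B + (100 − B)/(1 + (c/IC50)^h). Here c is added cation, B is the bottom plateau, h is steepness and IC50 is the half-inhibitory concentration. Report the plateaus and confidence intervals.

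5. Calculate IC50(control)/IC50(KCl) for both controls. If the ratios are reliably greater than one and the two potassium salts have similar potency, you have evidence of selectivity.

6. For later single-dose work, use the point of greatest separation. With curves of similar shape, that is about the geometric mean of the IC50s for KCl and your strongest control.

7. Test the host's role, since the amoebae were also exposed to the salts. Knock down T84 potassium channels, or pretreat the cells with blockers and wash before challenge. Verify that potassium loss comes before lysis. Thallium flux can reveal whether your controls also dampen channel activation.

Why the controls protect is unresolved, and the evidence is limited to immortalized cells and one parasite. If you change cell type, titrate again with both controls, because their ranking can reverse. With another death trigger, you may need far more potassium and find that the controls do nothing.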